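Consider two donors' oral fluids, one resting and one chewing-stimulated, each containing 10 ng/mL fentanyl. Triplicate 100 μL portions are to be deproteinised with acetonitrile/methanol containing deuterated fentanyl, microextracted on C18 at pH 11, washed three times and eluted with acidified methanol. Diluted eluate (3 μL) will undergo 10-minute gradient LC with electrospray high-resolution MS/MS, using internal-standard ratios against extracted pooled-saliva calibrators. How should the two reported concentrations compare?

Resting and chewing-stimulated oral fluids differ in mucin, protein, salt and bicarbonate content, and neither will exactly match the pooled saliva used for calibration. That raises the possibility that material surviving the clean-up will suppress or enhance fentanyl's electrospray signal more in one specimen than in the other.

To change the reported concentrations, however, that material would have to affect fentanyl differently from its deuterated analogue, or suppress both so severely that the peaks became hard to measure. The two compounds are chemically almost identical and elute essentially together. If one matrix cut both signals by 30%, their ratio would stay the same. Because the internal standard goes in with the precipitating solvent, it also corrects for differences in extraction recovery.

There should be little interfering material left in any case. Precipitation removes most protein, the washes remove salts, and only 3 μL of diluted eluate enters a gradient that separates fentanyl from much of the remainder. Extraction at pH 11 overrides the original pH difference and leaves the drug mostly uncharged in both samples. At 10 ng/mL, there is ample signal for this type of instrument.

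The two reported concentrations should therefore agree, with both close to 10 ng/mL and within ordinary analytical variation of roughly 10–15%. Raw peak areas may differ between the donors, but the results calculated from the ratios should not differ meaningfully.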